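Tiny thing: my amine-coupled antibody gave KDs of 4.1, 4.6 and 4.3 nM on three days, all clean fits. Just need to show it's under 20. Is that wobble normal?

Yes, that's normal, and about 6% variation between days is very good for SPR. Report a KD of 4.3 ± 0.3 nM (mean ± SD, three days) with a representative sensorgram and fit. All three values are more than fourfold below 20 nM, so you don't need another run.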